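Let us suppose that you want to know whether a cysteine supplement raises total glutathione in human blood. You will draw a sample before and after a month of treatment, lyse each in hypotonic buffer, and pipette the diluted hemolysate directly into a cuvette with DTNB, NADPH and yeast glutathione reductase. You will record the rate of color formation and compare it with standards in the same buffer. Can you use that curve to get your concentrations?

Yes, you can, and it is worth seeing why. The same cycling chemistry needs extra care when we want the disulfide, GSSG, on its own. We then block reduced glutathione with N-ethylmaleimide, precipitate the protein and extract the surplus blocker. If we extract with dichloromethane and make that extract about a third of a yeast reductase reaction, we lose roughly half the rate. That is the occasion for octanol, which keeps nearly all of it, and for standards that go through the whole preparation.

Now follow today's sample from the arm to the cuvette. It meets only lysis buffer. We are measuring the total pool, so we want both the reduced and oxidized forms to count, and we have nothing to block. We add no acid and no organic solvent, so a loss that comes with extraction cannot occur here.

Run your blank, keep the slopes within the linear range, and read them from the ordinary curve. Correct for dilution, express the results in reduced glutathione equivalents, and compare each person's two values.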